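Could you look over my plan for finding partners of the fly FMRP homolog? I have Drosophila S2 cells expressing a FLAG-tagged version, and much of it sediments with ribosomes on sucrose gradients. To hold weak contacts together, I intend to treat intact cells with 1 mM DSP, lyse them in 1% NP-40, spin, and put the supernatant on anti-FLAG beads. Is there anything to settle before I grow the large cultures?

Settle the DSP dose, because 1 mM could be about 100 times too high. Crosslinking probably ties ribosome-associated baits into networks that your spin removes before the beads see them.

Center a pilot on 10 µM, testing 0, 0.5, 1, 5, 10, 25, 50 and 100 µM. Halving your planned dose a few times could leave every sample overdosed.

Treat washed cells in PBS with fresh DSP for 30 minutes at room temperature, then quench for 15 minutes with 20 mM Tris, pH 7.5. Lyse, spin and save both fractions. Blot equal cell equivalents under reducing conditions for FLAG and a known partner. For each protein, divide pellet signal by supernatant signal, and take the highest dose before either ratio clearly exceeds its untreated value. Preserve cell density and DSP per cell in the large preparation.

The low range comes from a mammalian cell system with one FMRP fragment, so your pilot must establish whether it suits flies. Also compare partner recovery with and without DSP, since soluble bait may simply be uncrosslinked.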